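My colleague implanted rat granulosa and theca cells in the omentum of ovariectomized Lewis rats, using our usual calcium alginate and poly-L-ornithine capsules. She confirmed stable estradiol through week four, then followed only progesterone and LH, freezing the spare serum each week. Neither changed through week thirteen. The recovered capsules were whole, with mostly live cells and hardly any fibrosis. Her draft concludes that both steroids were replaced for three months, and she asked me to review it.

The draft supports its claim for progesterone, but its estradiol claim stops at week four. Coated calcium capsules can lose part of their estradiol output from around day 40-60 while giving every reassuring sign she recorded. This does not happen in every lab or formulation, for reasons still unknown, so she needs to look.

The essential revision is to thaw the weekly sera and assay estradiol across the whole series. She should plot each rat's trend and report R = (T90 − C90)/(T30 − C30), using treated (T) and empty-capsule (C) means from the draws nearest those days. A flat trend with R near one would support her conclusion. Any missing empty-capsule or ovary-intact controls belong in a repeat.

Should estradiol alone have fallen, she should suspect the gel ahead of luteinization and stain saved capsules with von Kossa. The repeat should then compare calcium with strontium crosslinking, each with matching empties. Strontium may avert both mineral deposits and the loss, but evidence is sparse, and she should describe calcification only as a possible cause.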